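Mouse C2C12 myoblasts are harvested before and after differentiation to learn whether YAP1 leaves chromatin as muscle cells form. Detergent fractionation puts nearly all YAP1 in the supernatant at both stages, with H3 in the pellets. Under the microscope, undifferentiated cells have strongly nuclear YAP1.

**Does this rule out chromatin binding?**

No. Ordinary fractionation usually tracks localization, but disagreement with microscopy suggests that YAP1 washed out, even though histones remained.

**What should change?**

Crosslink rinsed, intact cells with 1 mM DSP for 30 minutes. Quench with Tris, extract background proteins with 6 M guanidine, wash the pellet and cleave the links with DTT before blotting.

**Will that work here?**

It needs testing, since labs' results vary and the evidence comes mainly from human cells. Compare samples with and without DSP against immunofluorescence, and confirm actin depletion.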